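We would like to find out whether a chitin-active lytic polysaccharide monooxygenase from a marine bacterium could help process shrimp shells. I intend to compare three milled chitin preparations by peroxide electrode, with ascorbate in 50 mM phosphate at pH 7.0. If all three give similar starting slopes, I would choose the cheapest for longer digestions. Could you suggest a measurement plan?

An electrode slope comes from enzyme molecules that, once reduced, each cleave several times. It says little about how quickly they are reduced or how long they survive, and the buffer can alter both. At pH 7.0, phosphate slows reduction of fungal NcAA9C about tenfold and hastens its inactivation on xyloglucan, with no change in initial rate. Bacterial SmAA10A is little affected on chitin, but that does not settle your enzyme's response.

Work in 50 mM MOPS at pH 7.0 with 0.1 M KCl. Start with 50 nM enzyme and 100 µM each of H2O2 and ascorbate, adjusting enzyme and chitin loadings for a clear signal. Record every curve to its end. At an early plateau, add fresh enzyme, since resumed consumption identifies inactivation.

To qualify phosphate later, it must match MOPS in starting slope, full curve and reduction rate, the last measured by anaerobic stopped-flow fluorescence with 10–200 µM ascorbate. For now, compare the three preparations in MOPS and choose the cheapest that sustains consumption as well as the others.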